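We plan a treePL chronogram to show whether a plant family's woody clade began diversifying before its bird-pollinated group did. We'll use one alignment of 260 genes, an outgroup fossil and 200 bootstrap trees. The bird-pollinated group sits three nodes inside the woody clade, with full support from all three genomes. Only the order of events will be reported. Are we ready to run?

Your replicates all pass through one processing route, so they can't display any offset that it introduces. Retinal imaging has a comparable problem, where fitting whole cells or small pixel patches gives different fluorescence lifetimes although both fits look good. In treePL, another alignment or completeness filter can move ages well beyond their bootstrap limits, and anyone reporting dates should show that spread.

To hurt you, though, the shift would have to reverse your two nodes. One is the ancestor of the other, and no stretching of branches can make a descendant the older. Your ages may well depend on processing, but their order follows from the nesting. Go ahead with the single alignment.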